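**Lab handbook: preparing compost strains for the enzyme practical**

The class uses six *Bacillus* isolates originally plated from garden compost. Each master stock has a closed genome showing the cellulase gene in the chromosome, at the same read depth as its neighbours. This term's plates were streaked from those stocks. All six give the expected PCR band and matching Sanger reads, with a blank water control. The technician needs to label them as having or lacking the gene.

When bands and amplicon sequences are the only evidence, trace DNA from the source community can mimic carriage, even after restreaking. These strains' genomes already establish that the gene is theirs, so the routine check suffices.

1. Match each plate to its master stock record, because the genome evidence belongs to that stock.
2. File the gel and reads, because they document the expected product and a clean control.
3. Label all six as carriers and release them. No qPCR is needed, since read depth already shows about one copy per chromosome.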